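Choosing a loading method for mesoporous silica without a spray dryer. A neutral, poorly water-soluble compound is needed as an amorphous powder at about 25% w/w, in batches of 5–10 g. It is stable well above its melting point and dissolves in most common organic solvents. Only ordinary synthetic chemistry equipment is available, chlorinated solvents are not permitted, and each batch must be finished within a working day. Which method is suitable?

Use solvent impregnation followed by rotary evaporation at atmospheric pressure. It handles 5–10 g easily, and 25% is normally within the capacity of silica with a pore volume around 1 mL/g or more.

1. For 10 g of product, dry 7.5 g of silica at 120 °C for an hour or two, ideally the day before.
2. Dissolve 2.5 g of compound in 30–50 mL of ethyl acetate, add the cooled silica and stir for 30 minutes.
3. Evaporate at the boiling point (77 °C, bath around 90 °C), with the system vented, until no liquid is visible. The usual 40 °C under vacuum can leave crystals and slow release, probably because cool solution saturates before the drug is adsorbed. Use a 250–500 mL flask and a bump trap, because the powder flies as it dries.
4. Only then apply vacuum, gradually. Dry at 50–60 °C for 3–4 hours, sieve and store over desiccant.
5. Check crystallinity by XRD or DSC, and confirm drug content and residual solvent. The benefit of heat may vary by compound, so compare dissolution once with a small 40 °C batch.

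If crystals appear, switch to incipient wetness. Add a concentrated solution dropwise with mixing, keeping each portion below the pore volume and drying between portions. This takes more work but leaves less drug outside the pores.

Melt loading is also a good option given the thermal stability, and is preferable if residual solvent is the obstacle. Blend the powders and heat under nitrogen to 10–20 °C above the melting point for 30–60 minutes, mixing occasionally. Trial it on 0.5 g first, since viscous melts can fill pores unevenly.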